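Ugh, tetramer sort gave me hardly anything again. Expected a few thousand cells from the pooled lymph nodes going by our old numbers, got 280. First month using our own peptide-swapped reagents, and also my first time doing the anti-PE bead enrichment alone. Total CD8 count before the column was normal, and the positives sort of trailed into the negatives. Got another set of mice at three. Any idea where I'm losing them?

I'd suspect weak staining from incomplete peptide exchange, which would explain both the trailing and poor bead capture. Column loss comes second.

Before three, titrate your tetramer against an old validated batch on known positive cells, and use the old one if it's brighter. Restain any saved flow-through with it, too. Missed cells that were already bright implicate the column, while dim ones implicate the reagent.

Today, pretreat with 50 nM dasatinib for 30 minutes at 37 °C, stain for an hour at room temperature with spun tetramer, and wash well, since free tetramer competes for beads. Give the beads 20 to 30 minutes cold, elute off the magnet with the plunger, and keep every fraction. If the tetramer looks poor and there's no backup, postpone the mice. If yours is H-2Dd exchanged with TAPBPR, load the next batch overnight at 4 °C, since an hour can leave the chaperone bound and weaken staining.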